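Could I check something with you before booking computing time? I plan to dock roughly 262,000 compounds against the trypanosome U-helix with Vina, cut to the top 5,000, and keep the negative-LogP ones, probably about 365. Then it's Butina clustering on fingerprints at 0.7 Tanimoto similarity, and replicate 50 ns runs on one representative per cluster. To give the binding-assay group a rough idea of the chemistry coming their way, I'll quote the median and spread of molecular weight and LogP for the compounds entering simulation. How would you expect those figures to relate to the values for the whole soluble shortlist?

If the quoted figures ended up misrepresenting the shortlist despite clean docking and simulation checks, the step to suspect would be clustering, which gives a large analogue family the same weight as a lone compound. Fingerprints partly reflect size and polarity, so collapsing a family of heavy, very polar glycosides, for example, could lower the median molecular weight and raise the median LogP.

For that to matter, a substantial share of the 365 compounds would have to sit in a few large clusters at one end of the property range. A Tanimoto similarity of 0.7 is demanding for common circular fingerprints, however, and generally groups only close analogues. Unless the library is dominated by a few series, most clusters should be singletons or small groups whose representatives resemble the members dropped. Even removing 40 compounds entirely from one side would move the median only to about the original 44th or 56th percentile. Outliers also survive as singletons, so clustering has little tendency to narrow the range. Vina's preference for larger molecules and the LogP cut do shape the chemistry, but both act before clustering and affect the two sets alike.

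The compounds entering simulation should therefore have nearly the same medians and spreads as the whole soluble shortlist, with median LogP modestly below zero and a tail towards more negative values. As a rough estimate, the medians should agree within a couple of tens of daltons and a few tenths of a LogP unit. Either set will give the assay group a fair picture.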